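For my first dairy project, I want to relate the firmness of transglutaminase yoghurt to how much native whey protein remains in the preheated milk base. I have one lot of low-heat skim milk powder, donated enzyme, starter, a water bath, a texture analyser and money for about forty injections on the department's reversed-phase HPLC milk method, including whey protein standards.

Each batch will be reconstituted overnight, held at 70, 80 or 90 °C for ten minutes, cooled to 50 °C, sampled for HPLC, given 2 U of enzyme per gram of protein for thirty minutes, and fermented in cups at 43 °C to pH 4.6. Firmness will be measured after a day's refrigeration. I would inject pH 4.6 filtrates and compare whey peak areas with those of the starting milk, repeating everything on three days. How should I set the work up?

The HPLC budget looks comfortable. Three heated milks and the starting milk on three days make twelve filtrates, so duplicate injections leave about sixteen for standards and blanks. Reversed-phase conditions unfold proteins, but that should not mislead me, because denatured whey protein will already have precipitated with the casein at pH 4.6. Any damage from drying is shared across my single powder lot. I expect little further loss at 70 °C, substantial loss at 80 °C and little native β-lactoglobulin left at 90 °C.

The harder question is what a firmer gel would mean. Heating may help transglutaminase by unfolding whey proteins and weakening milk's natural inhibition of the enzyme. Yet denatured whey proteins also attach to casein micelles and stiffen ordinary yoghurt over this same temperature range. I am fairly sure firmness would rise as native whey protein fell even if my donated enzyme were dead. With enzyme in every cup, I risk a convincing, repeatable curve that says nothing about cross-linking.

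The enzyme will also keep working during early fermentation, since I am not inactivating it. I can accept that as part of the process, whereas a second heating would denature more whey protein after I had sampled it. Stopping at pH 4.6 and chilling for a fixed day should keep acidity and gel age from explaining the differences.

I will therefore split each heated batch after taking its HPLC sample, giving one half enzyme and the other the same volume of water. Both halves will get the thirty minutes at 50 °C and be fermented, chilled and tested side by side, which costs extra cups but no injections. I will plot both firmness series against native whey protein, along with their paired difference for each day. If that gap changes consistently with preheating, the enzyme's benefit depends on heat treatment, with native whey protein serving as a marker of that treatment without being proven the cause.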